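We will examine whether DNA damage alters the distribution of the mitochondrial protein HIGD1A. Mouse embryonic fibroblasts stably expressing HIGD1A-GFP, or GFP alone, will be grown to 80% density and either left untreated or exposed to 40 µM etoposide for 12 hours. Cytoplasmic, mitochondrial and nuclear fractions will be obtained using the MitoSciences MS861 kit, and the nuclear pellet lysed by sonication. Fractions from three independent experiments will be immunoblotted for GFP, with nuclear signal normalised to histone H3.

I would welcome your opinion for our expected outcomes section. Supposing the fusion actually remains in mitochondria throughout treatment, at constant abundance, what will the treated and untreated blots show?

The nuclear fraction is the final pellet, so any mitochondrial material left in it would read as nuclear HIGD1A-GFP. To mimic relocation, however, that carryover would have to rise appreciably with etoposide. Damaged cells can cluster their mitochondria around the nucleus, which matters when intact organelles are separated after homogenisation. This kit instead uses sequential detergent extraction, releasing cytosol and then solubilising mitochondrial proteins, so mitochondrial position and shape should matter little. Some inner-membrane protein may escape extraction, but with matched cell-to-detergent ratios there is little reason to expect much more after treatment. Probing for an inner-membrane complex IV subunit would show the extent.

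Normalisation could also mislead if dying cells lost much of their nuclear H3. Doubling the ratio would require losing half of it, which is unlikely in fibroblasts that remain largely intact at 12 hours.

The treated and untreated blots should therefore look essentially alike. Both should show a strong fusion band in the mitochondrial fraction, little or none in the cytoplasm, and at most a faint nuclear band, with no consistent increase relative to H3. GFP alone should be mainly cytoplasmic, perhaps with a nuclear trace, and likewise unchanged.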